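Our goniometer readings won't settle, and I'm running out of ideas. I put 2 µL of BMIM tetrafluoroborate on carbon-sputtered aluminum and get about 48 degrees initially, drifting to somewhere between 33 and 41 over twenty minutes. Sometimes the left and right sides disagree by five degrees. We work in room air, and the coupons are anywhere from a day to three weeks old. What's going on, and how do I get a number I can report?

The drift is most likely water uptake, since BMIM tetrafluoroborate is hygroscopic, on top of slow spreading. The scatter probably comes from coupon age, because carbon collects airborne hydrocarbons and oxidizes. The left and right mismatch suggests pinning on rolling marks or dirt, or a tilted stage.

1. Dry the liquid overnight under vacuum at about 60 °C, and measure in a covered cell with a gentle dry nitrogen purge. Compare with a drop in room air on the same coupon. If the drift shrinks, moisture is responsible. If not, it's probably spreading or seepage into the coating.
2. Use coupons of one age, say 24 hours, stored in clean glass rather than plastic.
3. Level the stage, check the baseline, and rotate the coupon 180 degrees. If the asymmetry follows the coupon, use polished aluminum, with carbon on silicon as a smooth reference.
4. Record each drop for five minutes and choose one fixed reading time, such as 60 seconds. Average both sides, using five fresh spots on each of three coupons.

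If it still won't settle, gently rinse a used spot and compare it by SEM with a rinsed, unused area. Imidazolium liquids can lift thin evaporated carbon, though sputtered carbon on aluminum may hold. Exposed metal would mean your angle no longer describes carbon alone.

Report the mean and standard deviation as an apparent angle, with the reading time, temperature, humidity and coupon age. If you can't purge, a fixed early reading in room air is still defensible. If pinning persists, report advancing and receding angles, dispensing slowly because the liquid is viscous.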